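Anyone testing a sanitizer against bacterial viruses would assume that fewer plaques, the holes in a bacterial lawn, mean fewer surviving viruses. But polymeric biguanide can gather intact viruses into clumps. Each clump makes one plaque, so the kill is exaggerated.

A sequencer likewise expects one vector in an assembly to mean one in the clone. Yet short reads merge identical vector copies, so two unrelated inserts can pass for one. The mechanisms differ, but both methods report as single whatever they cannot separate.

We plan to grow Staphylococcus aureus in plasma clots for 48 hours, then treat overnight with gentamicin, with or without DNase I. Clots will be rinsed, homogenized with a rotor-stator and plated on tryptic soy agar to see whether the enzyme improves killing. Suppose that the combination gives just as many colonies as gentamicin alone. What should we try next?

Before raising the dose, ask how many individuals stand behind each thing counted, since a group scores only once. A colony corresponds to a plaque or an assembled vector, and its founding cells to the hidden members. Here, though, treatment probably undoes the grouping: DNase I can split staphylococcal clusters that withstand homogenization. Going from ten live cells per particle to two would conceal an extra 80% kill.

Equal counts therefore cannot show a lack of benefit until dispersal is separated from killing. Validate the following checks in our model.

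1. Run vehicle, enzyme-only, antibiotic-only and combination arms, counting treatment fluids and rinses too.
2. Subtract the vehicle's mean log count from the enzyme-only value. A positive difference suggests dispersal, though zero does not exclude it.
3. Examine the plated homogenates by microscopy.
4. If clumping differs, wash out the gentamicin and mildly sonicate half of every sample, seeking a plateau in counts without harm to a dispersed control culture.
5. Confirm matching particle sizes, then compare counts again.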